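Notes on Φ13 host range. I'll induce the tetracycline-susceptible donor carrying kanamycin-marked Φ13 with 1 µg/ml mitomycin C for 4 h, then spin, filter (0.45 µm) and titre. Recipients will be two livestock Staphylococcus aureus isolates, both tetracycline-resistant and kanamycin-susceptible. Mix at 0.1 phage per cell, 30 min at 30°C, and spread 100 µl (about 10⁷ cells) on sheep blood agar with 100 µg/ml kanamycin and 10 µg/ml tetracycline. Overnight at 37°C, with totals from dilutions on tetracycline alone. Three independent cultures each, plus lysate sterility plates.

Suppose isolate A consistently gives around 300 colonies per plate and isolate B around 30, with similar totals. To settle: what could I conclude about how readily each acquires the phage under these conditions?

To become a colony, a recipient has to adsorb Φ13, let its DNA escape restriction, survive the infection and express kanamycin resistance. Donor cells face both the filter and tetracycline, so they shouldn't contribute.

Could a cell get there by mutation instead? Your counts correspond to 3 × 10⁻⁵ and 3 × 10⁻⁶ per cell plated. As a rough estimate, mutants forming normal colonies overnight on 100 µg/ml kanamycin should occur at 10⁻⁸ or less, well under one per plate. Respiration-deficient variants are commoner, but grow as slow pinpoints. Background would need to be hundreds of times that estimate to explain B, so it is an unlikely explanation. A recipient-only plate and PCR on a few colonies would confirm this cheaply.

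The cell also has only 30 minutes at 30°C before meeting kanamycin, so some new lysogens may die before they are protected. That could lower both counts, but it would have to hit B ten times harder to create your difference. Both use the same marker and get the same handling, and nothing here suggests such an imbalance.

You could reasonably conclude that both isolates acquire the marked phage, and that A yields stable, selectable carriers about ten times more readily under these conditions. With about 10⁶ phage per plate, that is 3 × 10⁻⁴ versus 3 × 10⁻⁵ per input phage. The assay doesn't tell you whether adsorption, restriction, integration or survival of infection accounts for the gap.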